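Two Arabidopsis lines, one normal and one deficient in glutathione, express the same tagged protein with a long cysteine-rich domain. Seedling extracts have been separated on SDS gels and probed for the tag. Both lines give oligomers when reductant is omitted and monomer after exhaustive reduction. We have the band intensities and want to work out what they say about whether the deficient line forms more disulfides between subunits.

Begin with what puts a subunit in a band. In a simplified model, it is attached to its neighbors by n disulfides, and sample preparation breaks each independently with probability p. It runs as monomer only when all are broken, so its chance of doing so is pⁿ.

At p = 0, that chance is zero for every attached subunit. At p = 1, it is one. Neither endpoint depends on n, so the existing lanes would match even if crosslinking differed greatly. At p = 1/2, however, the model frees half of singly attached subunits and only a sixteenth of those with four bonds. The information lies in partial reduction, and the procedure follows from that.

1. Extraction must not inflate n, so lyse without reductant and block thiols with N-ethylmaleimide, for example at 100 mM. If non-reduced lanes now show a measurable mixture, they suffice.
2. The dose giving intermediate p is unknown, so distribute each extract into SDS buffer at provisional final β-mercaptoethanol levels of 0, 1, 4, 10 and 30%. For very cysteine-rich proteins, a standard 4% need not complete the reaction.
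3. Both lines must experience the same p, so equalize protein concentration, exposure time and heating, such as 98°C for ten minutes.
4. Run the lines in adjacent lanes by dose, favoring intermediate doses over replicates. Shield the zero-dose pair from diffusing reductant with a reductant-free negative control.
5. Every species must be counted, so transfer the gel with its wells and compute F = oligomer/(monomer + dimer + oligomer).
6. Hold the dose where the normal line displays both monomer and oligomer, and repeat on independent extracts.

The model predicts falling F, rising monomer and a consistent ordering of the lines between the extremes. Verify these predictions, because real bonds differ in accessibility and experimental support is slight. The strongest dose reports expression only if oligomers collapse. F reflects resistance to reductant and cannot be read as the fraction assembled in living seedlings. A new construct or extraction needs its own titration.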